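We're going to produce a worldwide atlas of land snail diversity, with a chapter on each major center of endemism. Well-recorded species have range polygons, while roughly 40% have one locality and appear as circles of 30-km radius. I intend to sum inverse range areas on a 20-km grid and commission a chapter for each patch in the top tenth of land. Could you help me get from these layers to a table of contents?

A chapter list taken straight from that map would probably be crowded with tiny, disconnected patches created by your one-locality snails. Per cell, each of them outweighs a species covering 200,000 km² about seventyfold. Such patches could be either collectors' stops or true refuges of narrow endemics, so settle the weighting before you recruit authors.

Score species as 1/(A + c), where A is range area in km². Begin with c = 60,000 km², which brings that seventyfold advantage down to about fourfold. Since this value hasn't been established for snails, also run 0, 15,000 and 120,000. For each, sum the scores on an equal-area grid, outline the top 10% of land, and overlay record density and recognized snail endemic areas.

Keep 1/A if it yields few specks. Where thorough searches nearby have failed to find the species concerned, use little or no constant. If the specks sit on collecting sites surrounded by unsampled country, choose a value that fades them while preserving recognized small centers, and commission your chapters from that map.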